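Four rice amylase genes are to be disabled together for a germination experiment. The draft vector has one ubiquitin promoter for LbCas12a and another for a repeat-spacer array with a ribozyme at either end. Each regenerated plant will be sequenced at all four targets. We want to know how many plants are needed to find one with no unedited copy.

The ribozymes flank only the whole array. Success requires eight edited alleles in one plant, and this layout usually achieves that in a minority, despite Cas12a's own processing. If each independent line succeeds with probability f, all n fail with probability (1-f)^n. Limiting that risk to 5% gives n ≥ ln(0.05)/ln(1-f).

Therefore, raise f first. Keep the dedicated Pol II cassette and also flank every crRNA with hammerhead and HDV ribozymes, which together can bring f near one. Laboratories report mixed results, so measure f in at least 30 lines.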